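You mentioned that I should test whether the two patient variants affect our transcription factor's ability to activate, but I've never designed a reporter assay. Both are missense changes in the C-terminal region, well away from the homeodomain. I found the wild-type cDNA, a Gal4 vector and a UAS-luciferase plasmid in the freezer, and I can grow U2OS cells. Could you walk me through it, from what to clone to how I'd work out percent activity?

1. Clone the C-terminal region, without the homeodomain, in frame after the Gal4 DNA-binding domain. Introduce each variant and verify by sequencing.
2. Seed 50,000 U2OS cells per well in 24-well plates.
3. Next day, transfect triplicates with 50 ng fusion or Gal4 alone, 200 ng UAS-luciferase and 10 ng Renilla plasmid. Borrow Gal4-VP16 as a positive control.
4. Read dual luciferase after 24 to 48 hours and divide firefly by Renilla.
5. Calculate percent activity as 100 × (variant minus Gal4 alone)/(wild type minus Gal4 alone), averaging three independent experiments.
6. Blot for Gal4 to compare expression.

Pilot wild type first at 10, 50 and 150 ng, choosing a dose below saturation. If it barely activates, or the variants look normal, try full-length protein on a reporter containing its own binding sites.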